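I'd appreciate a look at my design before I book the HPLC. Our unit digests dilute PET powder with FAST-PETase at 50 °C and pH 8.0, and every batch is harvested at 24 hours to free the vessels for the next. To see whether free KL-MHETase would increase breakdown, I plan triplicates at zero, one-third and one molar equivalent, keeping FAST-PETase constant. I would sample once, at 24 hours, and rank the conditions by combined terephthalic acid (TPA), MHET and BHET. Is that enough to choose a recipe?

Yes, run it as written. A single reading causes trouble when it stands in for a later harvest. With these enzymes, mixtures start behind FAST-PETase alone, and an intermediate dose passes it only between 36 and 48 hours, so a one-day screen would discard a good two-day recipe. Your batches end at 24 hours, exactly when you will sample, and anything that might happen later has no bearing on your output.

Your zero-equivalent vessels also provide the comparison you need. Expect the free helper to give purer TPA but lower conversion at that hour. Experience varies from lab to lab, and this design already checks what happens in yours.

Work out the total moles of the three products in each vessel, multiply by 192.2 g/mol, and divide by the PET charge in grams. Average the triplicates, and note TPA's percentage of the product alongside. Book the one HPLC session and adopt the condition with the highest 24-hour conversion, even if that is FAST-PETase with no helper at all.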